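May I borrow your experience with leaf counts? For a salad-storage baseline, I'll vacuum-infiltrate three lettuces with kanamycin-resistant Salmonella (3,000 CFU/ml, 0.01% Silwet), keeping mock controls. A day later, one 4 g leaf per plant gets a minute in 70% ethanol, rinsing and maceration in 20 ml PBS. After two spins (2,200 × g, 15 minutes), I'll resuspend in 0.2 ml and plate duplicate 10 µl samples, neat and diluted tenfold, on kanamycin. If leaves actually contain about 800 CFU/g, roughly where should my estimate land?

Let's follow the bacteria. A 4 g leaf at 800 CFU/g holds 3,200 CFU. Concentrated into 0.2 ml, that gives us 160 colonies per neat 10 µl and 16 at the tenfold dilution.

Could such small samples throw us badly off? Two neat platings total about 320 colonies, so counting noise is roughly 6%, with pipetting adding perhaps 5–10%. That cannot produce a severalfold error. We should spread the neat samples so that colonies stay separate.

Next, do we kill or lose cells? Silwet helps liquids enter stomata, but it is dilute and a day old, and a minute in ethanol should largely spare the interior of an intact leaf. Rinsing removes the ethanol before grinding, PBS buffers the sap, and resistant cells should mostly tolerate kanamycin. The spins should collect most bacteria, so we expect modest losses overall.

Those spins also collect leaf debris, which could exceed 0.2 ml by itself. If the suspension were really 1 ml and we calculated with 0.2 ml, we would read fivefold low. We avoid that by straining out coarse debris, rinsing it through, and using the measured final volume.

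With that volume right, we should land near 800 CFU/g or somewhat below, roughly 500–800. At 0.2 ml, that means about 100–160 colonies per neat sample, multiplied by five to give CFU/g, with the mocks essentially blank.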